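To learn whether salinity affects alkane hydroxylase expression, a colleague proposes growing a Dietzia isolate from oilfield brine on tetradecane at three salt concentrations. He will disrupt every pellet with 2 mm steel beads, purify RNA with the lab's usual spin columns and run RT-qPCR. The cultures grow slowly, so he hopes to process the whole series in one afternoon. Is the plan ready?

A weak signal from this workflow could be read as low expression when the extraction had simply failed. Dietzia has a mycolic acid envelope, as do Rhodococcus and Gordonia, and in those two genera steel beads of this size rarely give visible rRNA bands. Concentrated lysozyme followed by the RNA Solo silica column kit succeeds in them almost every time. Dietzia may behave differently, but the resemblance is good reason to test the enzymatic route before spending slow-growing samples.

1. Grow three independent pilot cultures on tetradecane and collect 10 mg of wet cells from each.
2. Suspend each pellet in 100 µL of 40 mg/mL lysozyme and keep it at 37 °C for one hour. This replaces the beating and is the main change to the plan.
3. Purify with the lab's usual columns, measure the yield and run a gel. The pilot passes if there is enough RNA for the assays and the 23S:16S ratios are above 1.
4. If it fails and the columns are another brand, try RNA Solo, whose chemistry may contribute to the success in the related genera.
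5. If it fails and the cells form oily clumps, try washing them with 500 µL of 0.1% Tween 80 and then 500 µL of 0.5% NaCl. During lysis, add 10% SDS in 10 µL portions until the suspension clears. This combination restores recovery from Rhodococcus grown on used frying oil, although alkane-grown Rhodococcus does not require it.
6. Repeat the pilot after any change.

For the experiment itself, he should check each extract on a gel, digest residual DNA with DNase and include reactions with no reverse transcriptase. All three salt treatments should receive identical handling.

He should start the three pilot cultures now and hold the salinity series until an extraction passes.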